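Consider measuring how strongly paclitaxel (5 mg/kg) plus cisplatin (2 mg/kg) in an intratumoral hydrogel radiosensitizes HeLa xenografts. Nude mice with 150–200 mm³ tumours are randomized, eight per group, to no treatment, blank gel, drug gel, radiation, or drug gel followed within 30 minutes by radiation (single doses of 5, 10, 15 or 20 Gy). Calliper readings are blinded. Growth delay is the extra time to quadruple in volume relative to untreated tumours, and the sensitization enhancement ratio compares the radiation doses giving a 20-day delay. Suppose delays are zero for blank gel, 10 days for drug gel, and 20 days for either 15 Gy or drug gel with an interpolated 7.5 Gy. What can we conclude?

Dividing 15 Gy by 7.5 Gy gives me 2.0, but I need to ask what else contributes to that 20-day delay. The needle and gel could damage tissue or compress vessels. Blank gel causes no delay, so direct injury looks negligible. That doesn't exclude some protective hypoxia during irradiation, although nothing here suggests a large effect.

The drugs also kill cells and inhibit growth without radiation, and this effect is large: 10 days, or half the target delay. Adding 7.5 Gy therefore buys only 10 more days. What would that dose do alone? If 15 Gy gives 20 days and the response is roughly proportional, I get about 10 days. Simple addition then explains the whole result. A curved response could change this, but twofold sensitization would require radiation alone to need 15 Gy for a 10-day delay, and that dose already gives 20. The 5 and 10 Gy groups will supply the actual comparison.

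I also wonder how much the gel releases within 30 minutes. Some cisplatin may reach nearby DNA, but paclitaxel needs hours to accumulate cells in the radiosensitive G2/M phase. This doesn't rule out an interaction, but it gives me little reason to expect a strong one.

I would conclude that the combination achieves the same delay with half the radiation dose, but that this does not demonstrate radiosensitization. The figures fit additivity, with a corrected ratio of roughly 1. To calculate it properly, I would measure combination delays relative to drug gel alone, then divide 15 Gy by the dose giving 20 additional days, meaning 30 days relative to untreated tumours. Only if that dose is clearly below 15 Gy would I claim more than an additive effect.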